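Seeing less urine after a concentrated milk drink, a hasty reader would declare it the better way to rehydrate. But unabsorbed carbohydrate holds water in the bowel, and a score of intake minus urine counts the resulting stool water as retained. The apparent benefit may vanish once stool is weighed.

Whenever one route is taken to explain an entire balance, other routes are silently added to it. A comparison won't cancel the error if the treatment changes those routes too.

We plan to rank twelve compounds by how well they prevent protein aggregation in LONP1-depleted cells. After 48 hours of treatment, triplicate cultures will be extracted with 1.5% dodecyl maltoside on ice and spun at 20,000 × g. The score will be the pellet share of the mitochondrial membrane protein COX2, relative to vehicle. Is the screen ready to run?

This score treats all undissolved protein as aggregated, much as the drink score treats all water missing from urine as retained. The overlooked portion is easily dispersed COX2, probably in membrane remnants or weak assemblies. It inflates the starting level of aggregation, and a compound that merely eased extraction could top the ranking.

In LONP1-depleted cells, sonication before the spin releases much of the COX2, whereas the aggregated matrix proteins CLPX and TID1 stay insoluble. The screen therefore needs a paired measurement. Split each lysate, give half eight 5-second pulses on ice without foaming, and spin both identically. Sonicating the pellet afterwards in denaturant won't serve. Rank compounds on the insoluble share that survives sonication, and if too little COX2 survives in vehicle samples to score, use CLPX and TID1 instead.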